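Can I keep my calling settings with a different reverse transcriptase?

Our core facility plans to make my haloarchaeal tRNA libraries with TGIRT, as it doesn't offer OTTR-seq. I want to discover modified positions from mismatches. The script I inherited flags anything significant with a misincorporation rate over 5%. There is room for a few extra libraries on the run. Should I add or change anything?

Use the spare room for unmodified in vitro tRNA transcripts, prepared exactly like your samples. For A, C, G and U separately, calculate the fraction of well-covered control positions that your script flags.

With OTTR-seq on archaeal tRNA, G and C sites lacking any known modification run above A and U, and frequently beat both 5% and a test tailored to their base. My own view is that this is mostly ordinary copying error at those bases. TGIRT may behave differently, so neither your script's 5% nor a number borrowed from OTTR-seq should go in unchecked.

Test mature tRNA positions with a beta model against the upper quartile of rates for the same base, requiring adjusted p < 0.05. If the controls stay well below 5% at every base, leave the rate setting alone. If G or C is flagged clearly more often than A and U, move that base to 10%, recheck the controls, and list weaker significant sites as candidates. Get the transcripts onto this run before you fix the settings.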